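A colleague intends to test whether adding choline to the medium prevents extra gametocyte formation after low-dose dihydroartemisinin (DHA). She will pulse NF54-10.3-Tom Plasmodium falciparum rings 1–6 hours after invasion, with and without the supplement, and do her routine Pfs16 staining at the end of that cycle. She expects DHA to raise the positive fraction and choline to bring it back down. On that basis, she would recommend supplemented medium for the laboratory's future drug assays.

The recommendation depends on there being extra conversion to prevent, and this stain cannot establish that. In these rings, subcurative DHA increases the Pfs16-positive share during the treated cycle while leaving Giemsa and reporter counts near control levels. Why they disagree is unsettled, and they are read at different times by different means. Even if choline removed the extra staining, she would have shown only an effect on the marker.

The essential revision is to make gametocytes the endpoint. On day 0, she should split synchronised rings into four arms, with and without DHA in each medium. Three hours at 5 nM is a suitable pulse because most parasites survive it. After washing out the drug, she should return each arm to its assigned medium. On day 1, she should measure total parasitaemia before schizonts burst and begin continuous 50 mM N-acetylglucosamine to halt asexual multiplication. On day 4, she should count gametocytes per red cell on Giemsa smears.

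Each arm's percentage conversion is then 100 × day-4 gametocytaemia / day-1 parasitaemia, and she can compare the DHA-to-control ratio between media. Her table should include gametocytaemia, so that a reduced denominator is not mistaken for greater output.

She can keep the staining as a secondary measurement. Those aliquots should receive the egress inhibitor ML10 at 80 nM in place of N-acetylglucosamine, starting 30–35 hours after invasion and ending with smears at 48–53 hours.

Because DHA can kill immature gametocytes, some converts may be absent by day 4. A transgenic gexp02 reporter read at 30–40 hours would help distinguish conversion from later loss, although neither readout has proven superior accuracy. Any claim about the next cycle would need a separate measurement.

She should credit choline with preventing same-cycle conversion only if the counts show a DHA-induced increase that the supplement reduces. A change in Pfs16 alone should be written up as marker positivity, with conversion unconfirmed.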